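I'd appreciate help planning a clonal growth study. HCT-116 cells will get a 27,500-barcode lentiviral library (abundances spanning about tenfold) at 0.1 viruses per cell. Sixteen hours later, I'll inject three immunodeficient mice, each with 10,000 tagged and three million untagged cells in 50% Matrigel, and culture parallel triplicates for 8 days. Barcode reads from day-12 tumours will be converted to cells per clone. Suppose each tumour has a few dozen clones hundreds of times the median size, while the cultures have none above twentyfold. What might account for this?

I'll start with how much inequality the library could supply. Spreading 10,000 founders over 27,500 barcodes gives about 0.36 per barcode. With a tenfold abundance range, the commonest barcodes should average roughly one or two founders, and a few will get five or six by chance. The median detected barcode has one. That gives a severalfold head start, far short of hundreds, and the cultures carry the same bias without producing such giants.

The tumours also get four more days. If the whole twentyfold culture spread reflected sustained growth differences, extending it from eight days to twelve would give about ninetyfold. But some of that spread is fixed founder sharing, so a few tens is a more realistic ceiling. Extra time could contribute, but is unlikely to produce dozens of clones at hundreds of times the median.

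Is there enough time for real growth to do it? A 300-fold lead takes about eight extra doublings, and twelve days allows roughly twelve or somewhat more. It fits, provided the winners divide at nearly full speed while the typical clone manages only a few divisions or loses most of its cells. That is plausible, since three million cells all doubling daily would make about twelve billion, or over ten grams of tumour. Oxygen penetrates only about 0.1–0.2 mm into a plug several millimetres across, and vessels take days to arrive, so most founders must stall or die.

My reading is that this is real clonal dominance arising during engraftment, with a small fraction of founders expanding freely while most barely grow. Favourable position near the edge or an early vessel could account for it, as could a cell state suited to engraftment. These counts alone cannot separate the two. To do that, I would expand the barcoded pool first, split sister cells among mice, and see whether the same clones win repeatedly.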